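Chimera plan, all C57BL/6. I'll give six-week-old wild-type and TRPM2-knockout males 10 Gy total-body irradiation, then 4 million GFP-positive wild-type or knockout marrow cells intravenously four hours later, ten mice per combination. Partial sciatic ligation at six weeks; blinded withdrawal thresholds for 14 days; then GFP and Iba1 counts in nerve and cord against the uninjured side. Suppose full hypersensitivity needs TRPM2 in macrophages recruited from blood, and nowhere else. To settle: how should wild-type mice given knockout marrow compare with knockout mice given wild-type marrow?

Recruited macrophages come from marrow, so the phenotype should follow the donor. Wild-type mice given knockout marrow should be partly protected, while knockouts given wild-type marrow should become fully hypersensitive.

Incomplete replacement could blur this, if enough host monocytes survived to supply the injured nerve. However, 10 Gy is myeloablative in C57BL/6 mice, 4 million cells is an ample graft, and the shared background makes rejection unlikely. Circulating monocytes turn over within days, so by six weeks roughly 90% or more should be donor-derived, as GFP in a blood sample can confirm. Microglia and some resident nerve macrophages will remain host-derived, giving Iba1-positive, GFP-negative cells, but on my supposition their TRPM2 is irrelevant. A small remnant of host monocytes should not erase the difference.

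The donor prediction holds. Wild-type mice given knockout marrow should keep higher withdrawal thresholds on the injured side, resembling knockout-to-knockout controls. Knockouts given wild-type marrow should show the full fall in threshold, resembling wild-type-to-wild-type controls.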